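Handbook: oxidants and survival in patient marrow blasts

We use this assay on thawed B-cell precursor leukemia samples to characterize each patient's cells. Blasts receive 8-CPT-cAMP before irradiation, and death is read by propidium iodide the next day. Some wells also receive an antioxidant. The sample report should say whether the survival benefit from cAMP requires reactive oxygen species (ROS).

Dead-cell counts combine radiation damage with drug toxicity. N-acetylcysteine plus 8-CPT-cAMP kills these blasts without irradiation, mimicking lost protection.

1. Pretreat for one hour with 100 μM ascorbate, which scavenges without that killing.
2. Compare unirradiated vehicle, agonist, antioxidant and combination wells, because single-agent controls miss the interaction.
3. If the combination kills clearly more, replace the antioxidant. Subtraction cannot repair the assay.
4. Report support for ROS dependence only when a nontoxic combination lowers both ROS and protection. Confirm with another compatible scavenger, since antioxidants have other effects.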